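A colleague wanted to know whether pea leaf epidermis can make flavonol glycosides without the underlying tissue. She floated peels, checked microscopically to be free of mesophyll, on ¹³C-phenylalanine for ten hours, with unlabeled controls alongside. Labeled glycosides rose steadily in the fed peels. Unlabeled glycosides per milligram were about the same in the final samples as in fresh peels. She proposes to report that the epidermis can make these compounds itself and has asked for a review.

The unlabeled pool survived the incubation. Separated tissues become misleading when they lose their metabolites in medium, as lupin epidermis does with its alkaloids, because a producer can then look inactive. That calls for feeding a whole leaf and peeling at harvest. These peels kept their glycosides and steadily added labeled ones, with no neighboring tissue to import them from, so her design answers her question. She should normalize to tissue mass and an internal standard, correct for background using the unlabeled controls, and report the conclusion as proposed.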